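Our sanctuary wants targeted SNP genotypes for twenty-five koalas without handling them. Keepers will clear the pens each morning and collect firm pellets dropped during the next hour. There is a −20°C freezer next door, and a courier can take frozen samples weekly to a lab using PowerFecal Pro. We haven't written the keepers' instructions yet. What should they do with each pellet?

People tend to fret about DNA decaying before it is stored, but hour-old pellets and a nearby freezer leave little room for that.

The larger issue is that you need just the outside of the sample. It is natural to preserve such an object intact and trim it later, but trimming probably gathers a surface unevenly and includes what is under it. Agitated liquid can probably reach every side while disturbing little else.

In this case you want the koala's cells without the leaf and inhibitors beneath. Sending frozen pellets to be shaved would cost you roughly two thirds of the panel, compared with about a sixth after washing, and many animals would need sampling again.

Have the keepers wash each pellet as they collect it. Ask the lab for wide tubes containing 800 µL of CD1. The instructions should say to add one pellet, cap the tube, shake without breaking the pellet, remove it, and freeze the liquid immediately. Stress the shaking, because buffer alone achieves little, and agree its time and force in a short pilot. Ship the washes frozen, and have the lab extract directly from the liquid within a month.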